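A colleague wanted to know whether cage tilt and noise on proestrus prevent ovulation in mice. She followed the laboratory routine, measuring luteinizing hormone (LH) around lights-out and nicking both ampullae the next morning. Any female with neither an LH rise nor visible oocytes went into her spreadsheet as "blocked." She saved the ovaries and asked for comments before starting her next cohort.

The label "blocked" goes beyond these observations. Some stressed females apparently ovulate early, and their oocytes have passed the ampulla by morning despite flat evening LH. Next time, she should open both oviducts along their full length with fine needles and log where the oocytes lie and how many there are before calling any animal negative. For the existing animals, she can check the saved ovaries for fresh corpora lutea. Meanwhile, she should report disruption of normally timed ovulation, leaving open whether it was advanced, delayed or prevented.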